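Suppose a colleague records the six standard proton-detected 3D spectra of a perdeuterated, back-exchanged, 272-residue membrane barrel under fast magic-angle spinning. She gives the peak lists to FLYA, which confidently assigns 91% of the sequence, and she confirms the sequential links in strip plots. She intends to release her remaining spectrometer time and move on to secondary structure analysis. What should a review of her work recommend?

She should release the time and start the secondary structure analysis. With deuterated barrels near 280 residues, the six standard spectra can be expected to give confident FLYA assignments for only about a quarter of the chain, which is why one normally budgets for a 4D CO/CA pair or a 3D nitrogen-linking pair. Her assignments, however, already cover nearly the whole protein, and she has verified them against the spectra. There is no shortfall for an extra pair to repair, so she can use the shifts as they stand.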